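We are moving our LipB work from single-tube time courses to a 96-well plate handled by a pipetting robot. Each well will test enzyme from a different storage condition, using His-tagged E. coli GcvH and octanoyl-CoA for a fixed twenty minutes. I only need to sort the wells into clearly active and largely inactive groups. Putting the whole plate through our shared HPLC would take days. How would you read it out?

Have the robot stop each well with SDS loading buffer, to 1× final, then load multiwell 12% SDS-PAGE gels. Active wells will show a product band below apo-GcvH. Although 126 Da sounds too small to resolve, this small acidic protein migrates anomalously, and octanoylation visibly speeds it up.

Put a no-enzyme control and a mixture of apo and octanoylated protein on every gel. Adjust the load and run length until that mixture splits cleanly in your gel format. Score the lower band's share of the pair, and save HPLC for borderline wells.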